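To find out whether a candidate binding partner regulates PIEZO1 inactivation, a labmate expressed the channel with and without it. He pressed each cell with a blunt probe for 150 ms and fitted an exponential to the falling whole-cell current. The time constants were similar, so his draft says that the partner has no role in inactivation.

Such decays arise while the cell relaxes beneath the probe, so they probably mix inactivation with deactivation as force fades. That can conceal a large defect. His draft supports only "poke-evoked decay was not detectably changed." He should test both groups by cell-attached pressure clamp, dividing peak by final current during 500 ms near-saturating steps. He should also divide the −60 mmHg peak immediately after 500 ms at −20 mmHg by the rested peak. Normal inactivation requires both ratios to match controls. Evidence across labs is mixed, so he should check both stimuli against a known slow mutant.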